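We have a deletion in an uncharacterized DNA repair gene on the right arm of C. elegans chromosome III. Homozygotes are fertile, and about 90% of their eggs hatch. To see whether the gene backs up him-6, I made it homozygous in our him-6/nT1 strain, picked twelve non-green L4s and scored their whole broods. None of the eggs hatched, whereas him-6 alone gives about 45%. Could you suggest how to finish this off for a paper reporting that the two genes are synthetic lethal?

The most useful next step is to make the same double mutant without nT1. A parent's balancer can affect the apparent viability of homozygotes that no longer carry it. Both mus-81; him-6 and slx-1; him-6 give no viable progeny when derived from him-6/nT1, yet roughly 15–20% when the other locus is balanced over hT2. The cause is unknown, the direct evidence is thin, and your gene may behave differently. Scoring more broods cannot tell you, because all your mothers share one stock history.

1. Outcross both mutations at least four times.
2. Check that your gene lies in the part of chromosome III covered by hT2. If so, balance it over GFP-marked hT2 and keep him-6 homozygous. Otherwise, recover doubles from unbalanced heterozygotes by genotyping. Freeze the stock early, since him-6 destabilizes the genome.
3. Pick non-green L4s from green mothers, or use the genotyped doubles, and divide eggs hatched by eggs laid. Score only these first-generation homozygotes, as viability fluctuates later. Run both single mutants alongside.
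4. Multiply the single-mutant viabilities. Your figures predict 0.90 × 0.45, or about 40%, under independence. A value well below that is a synthetic reduction even if some eggs hatch.
5. Separately, try to grow the doubles without a balancer for several generations, and genotype the survivors. A continuing line is direct evidence against complete lethality.
6. Repeat with a second allele, to make a background suppressor less likely.

If both routes give zero, you have good grounds for your claim. Some combinations, such as slx-4; him-6, do appear to be completely lethal. If the routes disagree, report both and favor the one supported by propagation and the second allele, since hT2 is not guaranteed to be neutral either.

For now, write only that no eggs hatched from homozygotes derived from the nT1 stock, and that the balancer may contribute.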